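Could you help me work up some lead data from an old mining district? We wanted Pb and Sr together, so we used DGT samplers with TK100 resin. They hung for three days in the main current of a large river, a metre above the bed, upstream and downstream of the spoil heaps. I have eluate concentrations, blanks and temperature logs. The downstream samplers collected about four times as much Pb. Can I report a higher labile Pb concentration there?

Yes, provided the difference survives the routine calculation. TK100 does cause trouble when pressed against soil, where the protons it releases can apparently strip Pb from nearby particles and exaggerate resupply. That work calls for Chelex. Your samplers hung in a large, flowing body of water, well clear of the bed, so the protons were carried off and diluted. You can process the results normally.

1. Find the bound mass as M = ce(Vlayer + Veluate)/fe, using the eluate concentration, the binding layer and eluate volumes, and the Pb recovery for TK100 in the fraction you analysed. Subtract the blank mass.
2. Select the Pb diffusion coefficient D for each station's mean temperature.
3. Calculate cDGT = MΔg/(DAt), where Δg is diffusion layer thickness, A is window area and t is immersion time.
4. Compare the stations, allowing for the scatter among replicates.

Report the values as labile Pb averaged over the three days. You have no reason to apply an acidity correction or repeat the deployment with another resin.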